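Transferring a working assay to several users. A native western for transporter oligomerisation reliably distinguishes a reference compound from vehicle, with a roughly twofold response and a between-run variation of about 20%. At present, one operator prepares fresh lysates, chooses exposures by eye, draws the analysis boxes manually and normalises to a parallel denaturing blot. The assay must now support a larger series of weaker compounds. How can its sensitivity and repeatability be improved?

I would start by replacing the parallel blot normalisation with a measurement within each lane: oligomer divided by oligomer plus monomer. This cancels loading differences and avoids adding a second blot's error. Keep the denaturing blot to flag changes in expression. Reanalysing existing unsaturated images will quickly show how much you gain.

Next, remove the judgement calls. Use fluorescent secondaries on low-fluorescence PVDF, or camera-based ECL at fixed settings if Coomassie background interferes. Run a twofold lysate dilution series and choose a load at which both bands respond linearly. Apply one box template and background rule, with sample identities hidden. When drawing the template, run knockout or other transporter-negative lysate alongside and box only bands that disappear. An antibody that is clean on denaturing blots may still give background high on a native blot, and counting it would shrink your response.

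Lysis is likely to be the largest difference between users, because oligomers are sensitive to the detergent-to-protein ratio. Fix that ratio, cell density, extraction time and temperature, and use shared buffers and precast gels. A short detergent titration may also widen the response. Put a single-use aliquot of pooled control lysate on every gel, after confirming that freezing preserves the ratio. If it doesn't, try frozen pellets.

For weaker compounds, include duplicate vehicle lanes and both maximal and half-maximal reference treatments on each gel, then express results as a percentage of that gel's reference response. Vary lane positions and replicate with independent cultures. If your 20% variation persists between replicates, detecting a 25% change takes roughly 11 per group, compared with about four at 10%. Screen at the highest soluble, nontoxic concentration and confirm hits with a dose series.

Before handover, have each user run both a shared lysate and their own preparation on three days. Disagreement on the shared sample points to the gel, transfer or analysis, while disagreement only on their own points to culture or lysis. Use those runs to set acceptance limits.

If the series exceeds a few dozen compounds, or variation stays above about 15%, I would develop a plate assay such as NanoBRET for ranking and keep the western for confirmation.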